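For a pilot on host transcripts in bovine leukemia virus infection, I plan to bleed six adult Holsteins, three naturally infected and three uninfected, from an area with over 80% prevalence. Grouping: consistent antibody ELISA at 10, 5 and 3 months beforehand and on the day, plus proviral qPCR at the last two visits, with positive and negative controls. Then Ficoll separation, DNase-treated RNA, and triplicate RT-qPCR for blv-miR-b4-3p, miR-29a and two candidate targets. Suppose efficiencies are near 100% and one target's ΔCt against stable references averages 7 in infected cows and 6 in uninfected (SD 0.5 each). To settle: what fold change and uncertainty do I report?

The ΔΔCt calculation relies on near-doubling per cycle and stable references, both of which are given. It also needs correctly assigned groups. Where prevalence exceeds 80%, a control could have been infected too recently to test positive. However, that infection would have to fall within the last few weeks, in an adult that had stayed negative for ten months, and escape proviral PCR on the day. This is unlikely, and so few infected cells would scarcely shift bulk expression.

Reading ΔΔCt as regulation also assumes comparable cell populations, as in treated and untreated cultures. Ficoll yields a mixture of mononuclear cells, and bovine leukemia virus can expand the B-cell fraction. As a rough illustration, a rise from 30% to 65% B cells would halve the relative abundance of a transcript confined to the other cells. That is plausible with persistent lymphocytosis, although most infected cattle do not develop it. It would affect the explanation for the difference, while leaving the measured abundance valid.

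The ΔΔCt is 7 − 6 = 1 cycle, giving a fold change of 0.50. Taking the SDs as variation among cows, with technical triplicates averaged first, the standard error is √(0.25/3 + 0.25/3) = 0.41 cycles. With four degrees of freedom, t is 2.78, so the 95% interval is 1 ± 1.13, or −0.13 to 2.13 cycles. Raising two to the negative of each limit converts this to the fold scale.

The result to report is 0.50-fold expression in mononuclear cells from infected relative to uninfected cows, with a 95% confidence interval of 0.23 to 1.10 and three animals per group (two-sided p ≈ 0.07). This is an estimated halving that remains compatible with no change, and it does not by itself establish repression by the viral microRNA.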